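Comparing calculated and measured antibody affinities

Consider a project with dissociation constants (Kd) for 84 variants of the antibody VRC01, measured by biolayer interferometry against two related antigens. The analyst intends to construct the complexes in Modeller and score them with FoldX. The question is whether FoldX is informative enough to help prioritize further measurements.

Modeller alone understates FoldX's value here. For these VRC01 complexes, Rosetta models yield about twice the correlation with affinity, although it remains moderate.

Construct at least 50 variants, spanning the affinity range, in both programs. Use one template, one minimization procedure and FoldX's RepairPDB throughout. Average the scores of 10 to 20 models per variant, and correlate them with RT ln Kd separately for each antigen. Bootstrap the variants to obtain an interval for the difference between programs. Where the gap is clear, adopt the better combination of program and score, and validate it on unused variants.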